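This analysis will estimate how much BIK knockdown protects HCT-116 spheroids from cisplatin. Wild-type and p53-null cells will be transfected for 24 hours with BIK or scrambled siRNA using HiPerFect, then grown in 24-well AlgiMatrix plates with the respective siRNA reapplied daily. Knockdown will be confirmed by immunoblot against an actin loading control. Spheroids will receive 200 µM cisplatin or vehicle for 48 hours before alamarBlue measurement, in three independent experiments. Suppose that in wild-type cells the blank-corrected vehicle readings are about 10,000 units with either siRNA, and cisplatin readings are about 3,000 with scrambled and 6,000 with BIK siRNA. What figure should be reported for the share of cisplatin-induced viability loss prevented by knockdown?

I picture a wild-type cell taking up siRNA complexes for a day, being moved into an alginate scaffold, and gathering with its neighbours while fresh complexes arrive daily. It then spends two days in cisplatin, accumulating DNA damage, before reducing the resazurin in alamarBlue. Is it still short of BIK when it commits to living or dying? Division dilutes siRNA, and interior cells become harder to reach, but this cell was transfected before aggregation, dosing continues, and the immunoblot checks the outcome. Some residual BIK would limit the protection achieved without invalidating its measurement.

I also wonder whether all that transfection changes how the cell settles and grows, since a looser or smaller spheroid could respond differently to cisplatin. However, the scrambled control cell experiences the same lipid, RNA load and handling. To explain the result, BIK siRNA specifically would have to alter structure enough to double the signal remaining after cisplatin, while leaving the vehicle signal unchanged at 10,000. Equal readings do not prove identical architecture, but they argue against a substantial assembly or growth defect, and reduced death after losing a pro-apoptotic protein is much the simpler explanation.

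That leaves the arithmetic. With scrambled siRNA, viability falls from 10,000 to 3,000, a loss of 70%. With BIK siRNA it falls from 10,000 to 6,000, a loss of 40%. Knockdown therefore prevents 30 of the original 70 percentage points of loss, and (70 − 40)/70 is about 0.43.

I would report that BIK knockdown prevented about 43% of the cisplatin-induced viability loss in wild-type spheroids, as measured by alamarBlue after 48 hours at 200 µM. I would give the underlying rise from 30% to 60% viability alongside it, and calculate the share within each experiment against its own vehicle controls to obtain the spread.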